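On a blot of cells treated with S-nitrosocysteine, the normal band of the enzyme PTEN can fade with no oxidised band rising to replace it. The protein remains, but a common antibody detects it poorly, probably because oxidation hides its binding site.

Similarly, deleting one sulfate-adding enzyme can stop antithrombin from binding to cell surface sugars while most 3-O-sulfate survives, in motifs that antithrombin ignores. Each probe follows a particular form, yet is read as a total.

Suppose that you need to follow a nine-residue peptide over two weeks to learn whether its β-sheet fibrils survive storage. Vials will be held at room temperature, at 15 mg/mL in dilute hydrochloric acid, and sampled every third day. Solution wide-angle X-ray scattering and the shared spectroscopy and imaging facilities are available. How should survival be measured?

Material that can reorganise may slip out of a narrow assay's view while remaining present. The 4.8 Å strand reflection would be your antibody, and repacked sheets your hidden protein. You could record decay where there was only rearrangement.

β-sheet fibrils can exist without this reflection, so its absence cannot establish their loss. Proceed as follows.

1. Remove trifluoroacetate, and store parallel D₂O samples at matching concentration, acidity and counterion.
2. At each time point, look for a strong, narrow infrared band near 1620 cm⁻¹, and check for fibrils by cryo-electron microscopy.
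3. Use scattering to follow packing, with d = 2π/q.
4. If the band and fibrils persist while a 6 Å peak replaces the 4.8 Å one, report repacked β-sheets. Suggest sheet stacking tentatively, even though the spacing is under 8–12 Å.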